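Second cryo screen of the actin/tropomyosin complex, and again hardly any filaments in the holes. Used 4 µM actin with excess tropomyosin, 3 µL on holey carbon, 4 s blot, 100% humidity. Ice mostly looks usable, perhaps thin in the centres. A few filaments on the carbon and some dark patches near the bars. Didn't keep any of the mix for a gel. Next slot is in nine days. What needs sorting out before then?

First establish that you have plenty of dispersed filaments in the tube. My best bet is that you do, and are losing them during blotting, since 4 µM is on the low side and thin ice excludes filaments. Poor polymerisation and bundling come next. The dark patches could be bundles or just thick ice, so look for striations in any close-up images you saved.

This week, polymerise actin at 20 µM for an hour at room temperature in 50 mM KCl, 2 mM MgCl2, 1 mM EGTA, 0.2 mM ATP, 1 mM DTT and 10 mM HEPES, pH 7.5. Add tropomyosin at about one dimer per three actins and leave it for 30 minutes. Remake your previous mix alongside. Negative-stain both, diluting to 1 to 2 µM at the last moment. Also spin each at 10,000 g for 15 minutes, then spin that supernatant at 100,000 g for 30 minutes, and run all fractions on a gel.

Both proteins in the high-speed pellet, with separate filaments in stain, means the problem is grid preparation. Mostly soluble actin calls for checking the salts or using fresh actin. A substantial low-speed pellet means bundles or aggregates, so clarify the stocks and reduce magnesium or excess tropomyosin. If only actin pellets, check your tropomyosin, as unacetylated bacterial muscle isoforms bind poorly.

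Once the sample passes, freeze duplicate grids at 8 and 15 µM actin with 2 and 4 s blots. Glow-discharge just beforehand, pipette with cut tips, and wait 30 s before blotting. Add a pair with two applications, blotting between them, since the first coats the carbon and leaves more of the second for the holes. As a fallback, freeze a pair on thin continuous carbon at 1 to 2 µM, which retains filaments at some cost in contrast.

On freezing day, stain a grid from the same tube and save 20 µL for a gel.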